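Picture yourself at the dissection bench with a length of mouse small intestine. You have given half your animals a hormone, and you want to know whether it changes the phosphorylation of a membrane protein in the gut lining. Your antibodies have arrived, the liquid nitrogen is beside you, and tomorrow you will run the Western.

Your instinct says to scrape and freeze. But scraping probably spills your protein straight into digestive enzymes, and something delicate, like LAT4, may be ruined. So clean first, and break the cells last. Wash three times in ice-cold PBS without calcium or magnesium. Give the tissue half an hour rotating in cold 2 mM EDTA, shake the villi into fresh PBS, then rinse and lyse them, keeping protease and phosphatase inhibitors present. You can still see phosphorylation changes afterwards. We can't predict every protein's vulnerability, so look for breakdown on a pilot blot.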